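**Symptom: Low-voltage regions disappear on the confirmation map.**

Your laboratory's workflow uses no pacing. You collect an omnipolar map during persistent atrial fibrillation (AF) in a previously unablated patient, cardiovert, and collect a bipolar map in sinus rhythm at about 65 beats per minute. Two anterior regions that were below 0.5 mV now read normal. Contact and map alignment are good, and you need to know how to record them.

**Likely cause:** Sinus rhythm is too slow to expose tissue whose voltage falls only at high rates. A normal reading here cannot establish artefact.

**Action:** Before ablating, remap at 600 ms and then 250 ms with an unchanged catheter, settings and pacing site. Confirm 1:1 capture, and pause if pressure falls. Record each region as fixed if low at 600 ms, functional if low only at 250 ms, or unconfirmed if normal at both. Expect most such regions to return. Until you have the fast map, enter them as indeterminate.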